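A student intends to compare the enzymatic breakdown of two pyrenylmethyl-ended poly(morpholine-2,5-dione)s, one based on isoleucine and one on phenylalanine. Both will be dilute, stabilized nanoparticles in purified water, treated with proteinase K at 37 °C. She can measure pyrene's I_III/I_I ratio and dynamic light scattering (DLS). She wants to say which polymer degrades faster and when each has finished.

**1. How should she collect and read the data?**

She should expect the ratio to go up from about 0.6, reach a maximum and come partway down. Looking for the customary fall would mean timing the wrong phase. She first reads triplicates with and without 2 mM NaOH, before and after 24 hours at 37 °C, with DLS, especially as isoleucine's response to base is unconfirmed. She then follows fresh enzyme digests beyond their maxima, which take roughly one to ten hours.

**2. Why does the ratio go up?**

The cause is unsettled. Pyrene may begin in polar surroundings and move somewhere less polar. Alternatively, cleavage beside the label may free fragments with a different ratio of their own. The procedure works either way.

**3. What can she conclude?**

She cannot give finishing times, since about a third of the DLS count rate is left at the maximum. If the base-treated samples rise and lose counts while blanks hold, she should name the polymer with the earlier maximum as faster. If that check fails, she should compare them by DLS.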